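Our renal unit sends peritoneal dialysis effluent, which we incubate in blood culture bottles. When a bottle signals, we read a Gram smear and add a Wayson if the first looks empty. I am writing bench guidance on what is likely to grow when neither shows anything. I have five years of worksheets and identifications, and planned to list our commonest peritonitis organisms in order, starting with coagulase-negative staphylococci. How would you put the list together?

Stains miss some organisms far more often than others, and the gap can be large enough to overturn a ranking based on frequency. In adult blood cultures, yeasts, mostly Candida albicans, can supply roughly half of the growth after two empty smears, while coagulase-negative staphylococci contribute very little. Evidence for that figure is narrow and it may not carry over to effluent, so derive your own ranking.

Use the worksheets, because a reported Gram result may have been corrected after the Wayson was read. Leave out control samples. For every group, with C. albicans separate from other yeasts, tally isolates visible on the first Gram (G), visible only with Wayson (W), and invisible on both (M).

Order your guidance by each group's M divided by the sum of all M. Beside it, give the fraction that Wayson rescues, W/(W+M), and the fraction that escapes altogether, M/(G+W+M).

Confirm that rescued, missed and sterile cultures account for every initially empty smear. If confidence intervals leave the leading groups indistinguishable, add earlier years or present them as tied.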